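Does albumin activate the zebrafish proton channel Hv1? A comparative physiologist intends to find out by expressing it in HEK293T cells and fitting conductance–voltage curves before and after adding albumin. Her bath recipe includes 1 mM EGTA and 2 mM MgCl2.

Each curve yields a midpoint, so response = midpoint(bath + albumin) − midpoint(bath). The bath enters both terms. For human Hv1 in HEK293T cells, the chelator EGTA moves the baseline roughly −40 mV and masks albumin's response. Should the fish channel behave likewise, subtraction would falsely suggest insensitivity.

First compare plain bath, albumin, 1 mM EGTA and both, matching pH and free magnesium. If the response survives EGTA, keep it and subtract an EGTA-only baseline. If it appears only in plain bath, drop EGTA and test for metal removal and binding.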